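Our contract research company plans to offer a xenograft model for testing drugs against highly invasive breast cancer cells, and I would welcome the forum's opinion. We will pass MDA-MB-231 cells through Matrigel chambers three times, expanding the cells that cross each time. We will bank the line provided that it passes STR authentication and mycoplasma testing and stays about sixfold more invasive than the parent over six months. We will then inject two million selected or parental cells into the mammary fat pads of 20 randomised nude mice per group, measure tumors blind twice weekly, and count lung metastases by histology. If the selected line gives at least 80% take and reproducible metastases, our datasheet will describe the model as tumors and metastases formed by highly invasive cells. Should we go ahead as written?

Your plan covers most of the usual problems. STR and mycoplasma testing address identity and contamination, six months of stability argues against a fleeting effect of selection, and randomisation with blind measurement protects the tumor comparison.

The difficulty is what success would establish. Suppose you get 80% take and reproducible lung metastases. Parental MDA-MB-231 cells can also form tumors and metastasise from the fat pad, so you could meet both criteria even if your selected cells lost their extra invasiveness soon after injection.

Does the six-month test exclude that? It shows stability in culture, but growth in a mouse brings different pressures, including hypoxia, stroma and residual immunity. Invasiveness may be a reversible cell state, and your line is a pool, so a less invasive minority could also take over during engraftment. Neither is known to happen in your line, but either would leave clients testing drugs against cells that no longer match the datasheet.

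Would the parental group reveal it? More metastases from the selected line would be encouraging, although your criteria do not require that, and faster tumor growth or better survival in the lung could give the same result. Equal counts would not prove reversion either, since crossing matrix may not be the step that limits metastasis. The direct test is to measure invasion in the cells that actually grew in the animals.

I would go ahead with one addition before releasing that wording. Recover cells from tumors and lungs of several mice in each group, remove mouse cells, and repeat the Matrigel assay after brief, equal culture, alongside both banked lines. Decide beforehand what advantage over the recovered parental cells will count as highly invasive.

I expect good take, but I am unsure whether the sixfold advantage will survive. If a clear advantage does, your description is supported. Otherwise, say only that the model is established from a line selected for high invasion in vitro.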